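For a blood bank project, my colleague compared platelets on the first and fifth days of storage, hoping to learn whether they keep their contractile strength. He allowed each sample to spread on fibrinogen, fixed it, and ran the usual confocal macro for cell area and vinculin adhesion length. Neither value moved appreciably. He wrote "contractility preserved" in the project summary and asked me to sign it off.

Measure how densely the adhesions and bundles are packed before signing. Slightly weakened myosin can leave adhesion length intact while loosening the interior. He should use STORM and DBSCAN to obtain vinculin nanocluster area and localisations per cluster area. STED then supplies myosin IIA cluster brightness and background-subtracted actin intensity, integrated across each bundle and divided by its width. Expanded, sparser nanoclusters with lower actin and myosin values would suggest weakening, provided staining and acquisition match. This pattern comes from limited drug evidence, so he must validate it for storage against micropost traction.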